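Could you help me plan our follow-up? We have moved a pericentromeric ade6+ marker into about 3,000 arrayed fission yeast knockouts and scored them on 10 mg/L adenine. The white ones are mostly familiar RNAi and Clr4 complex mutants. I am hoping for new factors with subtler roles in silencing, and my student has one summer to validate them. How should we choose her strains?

Have her repin the whole array on adenine-free PMG and grow it for about five days at 32°C, until sir2Δ is distinguishable from wild type. She should rate colony size from 1 (strong) through 2 (intermediate) and 3 (marginal) to 4 (wild type), then take every 1 and 2. Colour should neither veto nor add strains. It serves for your obvious mutants, but among subtler ones, expect growth to give about four times the proportion of known silencing genes. Since this rests on little evidence, confirm the cutoff against your library's known genes.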